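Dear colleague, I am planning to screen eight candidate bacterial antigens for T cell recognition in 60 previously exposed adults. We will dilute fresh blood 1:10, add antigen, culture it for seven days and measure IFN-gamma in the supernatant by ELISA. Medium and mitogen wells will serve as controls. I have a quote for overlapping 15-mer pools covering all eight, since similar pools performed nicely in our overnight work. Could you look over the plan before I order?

Order low-endotoxin recombinant proteins instead, and use them at 5 µg/mL. A seven-day response needs sustained stimulation, and blood proteases probably destroy short peptides too early. Good candidates could therefore give little or no IFN-gamma while your mitogen wells look perfect. If you can only obtain peptides, run an overnight assay.

The evidence is preliminary and varies between laboratories, so first test a known antigen in both formats, overnight and at seven days, in exposed and unexposed donors. If peptides work only overnight while protein works at day seven, suspect the format.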